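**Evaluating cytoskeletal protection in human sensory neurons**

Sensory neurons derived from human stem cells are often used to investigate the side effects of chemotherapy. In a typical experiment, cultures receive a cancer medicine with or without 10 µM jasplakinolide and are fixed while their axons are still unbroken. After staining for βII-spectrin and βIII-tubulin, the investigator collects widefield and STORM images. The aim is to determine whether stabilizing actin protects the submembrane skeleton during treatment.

Protection must be judged by how much of the axon retains spectrin as well as by how regularly that spectrin is arranged. Mouse dorsal root ganglion (DRG) axons illustrate why. Early NGF withdrawal reduces their spectrin order without affecting coverage, whereas 10 µM jasplakinolide maintains order in most regions and depletes spectrin from others. An analysis confined to stained regions therefore flatters the stabilizer, and a pooled average cannot distinguish depletion from disorganization.

Evidence for this depletion is confined to one culture system and concentration, and its cause is unknown. The following procedure tests whether it occurs in human cells.

1. **Include the stabilizer alone.** Apply jasplakinolide or vehicle to both challenged and unchallenged cultures for identical periods.

2. **Establish a sampling zone.** Favor isolated distal axons, because limited observations indicate poor proximal periodicity in healthy DRG neurons. Mouse reaggregate limits are a diameter under 700 nm and a position between about 3 mm from the somata and 40 µm from the tip. Determine the human equivalents in untreated cultures.

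3. **Select on tubulin only.** Retain each chosen axon however little spectrin it contains.

4. **Determine occupancy.** Convert both widefield channels to registered binary masks, skeletonize tubulin into continuous centerlines, and exclude spectrin outside axons. Occupancy equals centerline length containing spectrin divided by the whole centerline length. Derive a common threshold from background and verify that nearby values rank the groups identically. Accept a gap only where tubulin is uninterrupted and sharply focused.

5. **Determine periodicity.** Build axial STORM profiles with 10 nm bins, autocorrelate successive 1,900 nm lengths, and obtain one mean curve per axon. Take the difference between the peak near 190 nm and the trough near 95 nm. Document the handling of empty lengths and test whether it affects the conclusion.

6. **Present both outcomes.** Reduced amplitude at control occupancy signifies disassembly in place. Control amplitude at reduced occupancy signifies an ordered skeleton with local losses.

If the stabilizer alone lowers occupancy, titrate it against both outcomes, since a lower dose is not guaranteed to avoid gaps. Assess other stabilizers individually. These interpretations apply only before proteolysis and fragmentation, which can also remove spectrin.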